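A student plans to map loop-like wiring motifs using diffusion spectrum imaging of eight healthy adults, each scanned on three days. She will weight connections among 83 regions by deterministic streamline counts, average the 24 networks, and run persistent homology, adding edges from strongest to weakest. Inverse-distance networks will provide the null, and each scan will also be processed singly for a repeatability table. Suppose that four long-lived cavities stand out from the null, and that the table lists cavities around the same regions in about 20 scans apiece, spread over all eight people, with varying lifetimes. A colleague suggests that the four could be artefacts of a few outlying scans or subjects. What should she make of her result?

Let's start with what an outlier could do to us. We average streamline counts, so a scan with a few enormous counts can push those edges up the ranking and close a loop early. Averaging can also assemble a loop from edges contributed by different people, producing a cavity that nobody actually has. The colleague's mechanism is therefore possible, and the averaged network alone could not exclude it.

Now we ask what that explanation predicts. If a few scans were responsible, each cavity would appear in perhaps two or three of the 24. If one or two subjects were responsible, it would cluster in their three to six scans. Instead, we find each in about 20 scans, across all eight people. Those scans were processed singly, so an outlier had no way to lend its edges to the others. We could discard any two subjects and still have roughly 14 or more detections among the remaining 18 scans.

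Should the varying lifetimes worry us? A lifetime depends on the ranks of the edge that closes the loop and the edge that finally fills it. Streamline counts fluctuate between days and people, so those ranks will move, and occasionally a cavity will be missed or its boundary will pass through a neighbouring region. An unusual scan might stretch a lifetime in the average, but it cannot explain recurrence around the same regions in everyone.

So we can set the outlier explanation aside. She should report four cavities that recur across these individuals and stand out from the inverse-distance null, with the table and the spread of lifetimes as support. As with any such study, they describe wiring as reconstructed by tractography, but they are typical features of these networks, and she needs no further experiment to answer her colleague.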